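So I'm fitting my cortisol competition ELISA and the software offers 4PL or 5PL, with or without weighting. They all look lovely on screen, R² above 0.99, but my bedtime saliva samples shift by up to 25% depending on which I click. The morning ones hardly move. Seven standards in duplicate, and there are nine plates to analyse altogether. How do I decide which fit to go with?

Choose the fit that reads your low standards back most accurately across all nine plates. My bet is a 4PL, with weighting if the scatter calls for it. Ignore R², which stays high even when one end fits badly. Bedtime samples sit near the flat top of a competition curve, where a tiny shift in the line makes a big difference in concentration.

1. Run all four fits on every plate and export the back-calculated standards as percentages of nominal. Aim for 80 to 120%, allowing 75 to 125% at the lowest.

2. Compare the bottom three standards across plates. A standard that consistently reads high or low suggests a biased fit, whereas misses in both directions are noise. A low kit control or saliva pool is a good tiebreaker because it wasn't used in the fitting.

3. Keep weighting if it improves those recoveries. Check what the software means by it, since 1/Y² gives less weight to high absorbances, which here are your lowest concentrations. It is justified when duplicate scatter grows in proportion to the signal.

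4. Move to 5PL only if it removes a bias seen on most plates, because with seven concentrations the extra parameter can chase noise. If it's a tie, use the kit insert's recommendation.

5. Apply that one model and weighting throughout, fitting each plate to its own standards. Decide before looking at group differences.

Then take the lowest standard with acceptable recovery and a concentration CV within about 20% as your working quantification limit. Bedtime samples below it will be unreliable whichever fit you click, so flag them and keep them in the analysis as below the limit. If there are many, rerun them with a more sensitive saliva kit.

Finally, repeat your main analysis with the runner-up fit. If the conclusions hold, you can say so in the methods and stop worrying about the 25%.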